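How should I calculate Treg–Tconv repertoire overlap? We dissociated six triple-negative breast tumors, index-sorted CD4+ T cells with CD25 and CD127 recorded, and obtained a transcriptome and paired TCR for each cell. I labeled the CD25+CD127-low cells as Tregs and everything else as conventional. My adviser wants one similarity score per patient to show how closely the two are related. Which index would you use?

Use Morisita–Horn, but change your labels first. Your "everything else" includes CD25+CD127+ cells. These are mostly conventional in blood, but in breast tumors they can resemble activated Tregs and take part in much of the clone sharing with Tregs. Your score could therefore count sharing between two Treg-like populations as sharing between lineages.

Split the index data into CD25-negative, CD25+CD127-low and CD25+CD127+ groups. Within each tumor, check whether the double-positive cells express FOXP3, CCR8, LAYN and CTLA4 as the Tregs do. High CD40LG, TCF7 and ANXA1 without that program would favor conventional identity. The evidence comes from few tumors, so this check matters.

For all three pairs in each patient, calculate 2Σ(pᵢqᵢ)/(Σpᵢ² + Σqᵢ²), where pᵢ and qᵢ are clone i's frequencies in the two groups. List the clones common to all three, and sum the within-Treg frequencies of clones shared with each other group.

Give your adviser all three scores, with Treg versus CD25-negative as the Treg–Tconv value. Keep your original grouping only as a sensitivity analysis.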